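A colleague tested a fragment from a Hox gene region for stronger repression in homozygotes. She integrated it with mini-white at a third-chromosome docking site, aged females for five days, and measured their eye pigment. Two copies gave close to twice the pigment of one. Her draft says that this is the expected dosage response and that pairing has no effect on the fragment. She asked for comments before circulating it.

The draft's conclusion depends on a dosage response that was never measured. Some docking sites let the bare reporter double, while others let it climb severalfold higher. Her result would mean little or no pairing-sensitive silencing at the first kind and substantial silencing at the second. Too few sites have been characterized to assume either.

She should obtain the bare reporter at her docking site and repeat the assay on both lines, heterozygous and homozygous, with 30 to 50 five-day-old female heads per extract. The quantity to report is her fragment's heterozygote-to-homozygote ratio divided by the bare reporter's, with error carried from all four means. It would be about 1 if the bare reporter doubled, but about 3.5 if it rose sevenfold.

The revision should show those means and the bare/fragment pigment ratio for each zygosity. Attributing any silencing to Polycomb requires that only the fragment line darken in a Polycomb mutant, with transgene homozygotes examined. Even a properly controlled negative would apply only to this site. Meanwhile, "no effect" should read "undetermined."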